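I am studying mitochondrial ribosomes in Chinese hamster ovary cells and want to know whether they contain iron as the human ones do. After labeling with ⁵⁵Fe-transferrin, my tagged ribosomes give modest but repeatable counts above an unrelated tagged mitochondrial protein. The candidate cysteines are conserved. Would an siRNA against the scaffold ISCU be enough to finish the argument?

Best answer: Probably not, because your counts could climb despite genuine clusters. Losing the scaffold drives iron into mitochondria, where it probably aggregates and contaminates the resin. Silence the proteins bearing those cysteines instead, covering every cluster, which should leave iron regulation undisturbed. Confirm that lysate ⁵⁵Fe per milligram stays similar, then look for resin counts per milligram of input to sink toward your unrelated control. Blot for bait and partners to assess assembly. Labs disagree on how often contamination occurs, so try ISCU siRNA on your control line and count both lysate and resin.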